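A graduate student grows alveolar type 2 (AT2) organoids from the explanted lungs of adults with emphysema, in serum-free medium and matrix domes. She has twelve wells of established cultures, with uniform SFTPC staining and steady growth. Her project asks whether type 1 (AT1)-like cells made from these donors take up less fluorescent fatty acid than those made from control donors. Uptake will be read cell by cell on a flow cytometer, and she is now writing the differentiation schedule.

The cytometer is the deciding detail: these adult cells must come out of their organoids singly and still be healthy enough to take up a nutrient.

**Question 1. Which medium should she use, and why?**

She should add a LATS inhibitor to complete expansion medium. The familiar recipe also removes Wnt activators and growth factors, and its staining is impressive. However, adult organoids treated that way can turn small, compact and vacuolated, and resist coming apart intact. Her uptake signal could then reflect injury. Activating YAP through LATS inhibition induces the AT1 marker AGER even with those supplements present, and the organoids continue growing.

**Question 2. How does she get from domes to a suspension?**

After about ten days of expansion, she adds the inhibitor while keeping CHIR99021, growth factors and the usual inhibitors. TRULI at 10 µM is a starting dose borrowed from other protocols. She feeds every two to three days for seven days, expecting darker, denser organoids and some attachment to the plastic.

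She then breaks up the domes in about 1 mL of TrypLE per well of a six-well plate at 37°C, pipetting and inspecting every four minutes until most cells are single. This can take thirty minutes. She quenches with 10 mL of cold wash medium, spins at 400 × g for five minutes, and washes again if matrix remains.

**Question 3. What must she establish before comparing donors?**

AT2 cells will persist, so she needs an AGER gate, and most cells within it will be transitional. She should use spare domes from both donor groups to choose dose and digestion time by live AGER-positive singlets per dome. Staining intact organoids for AGER and SFTPC helps reveal cells or epitopes lost during digestion. The viability gain has not been quantified, so she must validate both gate and uptake assay. She should also pilot her medium if it contains EGF, since the established version uses heregulin-1.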